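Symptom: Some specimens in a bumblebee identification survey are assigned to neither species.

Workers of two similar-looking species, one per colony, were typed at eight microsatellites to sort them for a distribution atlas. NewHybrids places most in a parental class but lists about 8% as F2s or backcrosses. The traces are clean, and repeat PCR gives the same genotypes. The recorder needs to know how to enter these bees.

Possible cause: The bees may all be pure. Recurrent mutation creates same-sized alleles in different species, and small panels can misassign on the order of 10% of pure specimens. Repeating PCR merely reproduces those alleles.

Main check: Obtain pure references from inside or near the survey region and well beyond it. Generate simulated parentals, F1s, F2s and backcrosses, and process them with the survey settings. Multiply the fraction of parentals misidentified as hybrids by the number of bees surveyed. A tally within the uncertainty of this product is compatible with no hybridization. Use your own fraction, as the 10% guide has a slim basis.

Further checks: Run Structure (K = 2), remembering that its failure to flag a bee does not prove purity. Add and remove references, and analyze partial datasets. Labels that flip are unreliable.

Resolution: Where possible, type suspects and references at thousands of SNPs, and accept those showing mixed ancestry and intermediate principal component scores. Until then, enter them as unresolved, and do not map a hybrid zone.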